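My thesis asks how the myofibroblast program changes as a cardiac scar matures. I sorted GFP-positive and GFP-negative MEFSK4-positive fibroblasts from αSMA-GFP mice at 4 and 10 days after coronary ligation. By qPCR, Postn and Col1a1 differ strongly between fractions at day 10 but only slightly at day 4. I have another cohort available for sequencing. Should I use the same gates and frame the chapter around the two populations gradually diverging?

Hold off, because the reporter alone could create that pattern. At day 4, expect only about one αSMA-positive cell in five to be green, although about nine in ten green cells contain the protein. By day 10, the reporter should catch nearly all of them. Your early comparison may therefore have myofibroblasts on both sides. These expectations come from few animals of one line, so check them in yours.

Use some hearts at each day to co-stain GFP and intracellular αSMA, gating out leukocytes, endothelium and mural cells. Include injured nontransgenic, uninjured and fluorescence-minus-one controls. The contaminated share of your negative gate is p(1 − s)/(1 − ps/v), where p is the αSMA-positive proportion of fibroblasts, s is the proportion of those showing GFP, and v is the proportion of green cells with αSMA. Aim for under 10%, with s and v over 90%.

If day 4 fails, sort on the antibody, preferably at both days so that processing matches. Use RNA-preserving fixation, RNase inhibitors and compatible library preparation, and pilot RNA quality. Exclude green cells from the negatives, and verify αSMA and Acta2 in each fraction before sequencing.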